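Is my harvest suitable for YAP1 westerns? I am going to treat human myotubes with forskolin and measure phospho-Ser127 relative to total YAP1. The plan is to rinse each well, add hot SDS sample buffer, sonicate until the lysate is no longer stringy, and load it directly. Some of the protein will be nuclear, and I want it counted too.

Yes, it will be counted. Trouble arises when you keep only a RIPA-extracted chromatin pellet, because YAP1 washes out of that material in human muscle cells unless they were first crosslinked with DSP. Anyone separating nuclei from cytoplasm should also confirm the result by immunofluorescence, as labs report mixed outcomes.

You are loading the whole lysate, so there is no discarded fraction for YAP1 to disappear into. Skip the crosslinker, harvest quickly into hot sample buffer, and divide the phospho-Ser127 signal by total YAP1 as planned.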